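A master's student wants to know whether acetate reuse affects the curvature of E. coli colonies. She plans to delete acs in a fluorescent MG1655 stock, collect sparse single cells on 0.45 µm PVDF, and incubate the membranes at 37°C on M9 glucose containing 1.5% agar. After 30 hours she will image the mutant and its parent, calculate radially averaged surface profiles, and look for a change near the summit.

**1. What could conceal a real change in curvature?**

Flagellar motility could conceal it. Although the agar is too stiff to swim through, the bacteria live on the membrane and remain able to move there, possibly in a film of liquid. Within a day, colonies become asymmetric and unlike one another. Radial averaging then blends unequal sides and blurs fine features.

**2. Which strains should she compare?**

She should first remove the flagellin gene from her marked stock, then compare ΔfliC with ΔfliC Δacs. This background gives reproducible colonies that are symmetric about their vertical axis. The phase-variable genes *flu* and *fimA* should stay, because deleting them is unnecessary and might itself reshape the colony. Her choice would be unsuitable for studying architecture that requires flagella.

**3. How can she tell that the design works?**

The evidence is narrow and based on images, so she should grow the original stock beside ΔfliC for 24 hours. In ΔfliC she needs circular edges, matching profiles in different directions, and agreement between independent replicates. She can then compare local slopes in equally old colonies.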